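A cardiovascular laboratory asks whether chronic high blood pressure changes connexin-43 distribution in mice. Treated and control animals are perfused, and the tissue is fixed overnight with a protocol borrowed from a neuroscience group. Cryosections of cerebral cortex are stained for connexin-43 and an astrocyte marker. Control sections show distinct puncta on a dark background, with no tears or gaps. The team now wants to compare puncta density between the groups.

**1. When would a borrowed fixative be a concern?**

It would matter if acidified glyoxal were used on heart, where acetic acid weakens junction staining. There, one starts with 3% glyoxal in PBS, without acid or ethanol.

**2. Does that concern apply here?**

It does not. These sections are cerebral cortex, and acidified glyoxal is effective in brain.

**3. How should the team proceed?**

They should keep the protocol, image both groups identically, count puncta per unit area and compare the groups using one average per mouse.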